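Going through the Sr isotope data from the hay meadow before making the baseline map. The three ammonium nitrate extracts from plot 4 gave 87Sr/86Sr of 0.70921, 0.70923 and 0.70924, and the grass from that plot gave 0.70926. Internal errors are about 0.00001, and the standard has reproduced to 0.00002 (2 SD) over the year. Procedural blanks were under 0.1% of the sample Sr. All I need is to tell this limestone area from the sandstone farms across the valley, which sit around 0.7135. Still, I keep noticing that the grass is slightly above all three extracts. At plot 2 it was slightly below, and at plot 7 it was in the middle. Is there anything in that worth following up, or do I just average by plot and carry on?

Average by plot and carry on. The grass at plot 4 is only about 0.00003 above the extract mean, which is about the spread of the extracts themselves and close to your long-term reproducibility. With plot 2 below and plot 7 in the middle, there is no sign of a consistent offset, and your blanks are too small to matter.

The gap to the sandstone farms is about 0.0043, more than a hundred times that difference, so your distinction is safe.

For the map, I would use the extract mean for each plot (0.70923 for plot 4) and keep the grass as confirmation that the extracts reflect what plants take up. Base the range for the limestone area on the variation between plots, since the internal errors would make it look too narrow.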